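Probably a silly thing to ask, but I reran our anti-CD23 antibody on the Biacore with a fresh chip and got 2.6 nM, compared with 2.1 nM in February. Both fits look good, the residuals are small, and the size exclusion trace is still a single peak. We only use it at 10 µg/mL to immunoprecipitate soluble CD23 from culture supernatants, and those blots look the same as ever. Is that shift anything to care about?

No, that shift is nothing to care about. Going from 2.1 to 2.6 nM is about a 25% difference, well within normal variation between Biacore runs on different chips, where small differences in the surface and analyte concentration easily move the fit that much.

It also makes no practical difference to your immunoprecipitation. At 10 µg/mL, IgG is about 67 nM, roughly 25 to 30 times either Kd, so predicted binding with antibody in excess is about 96 to 97% either way. The good fits, single peak and unchanged blots all agree that the antibody is fine.

Record both values, call it about 2 to 3 nM, and keep using it as you have been.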